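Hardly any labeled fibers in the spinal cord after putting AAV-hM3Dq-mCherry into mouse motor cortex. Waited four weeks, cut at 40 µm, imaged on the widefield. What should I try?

My best bet is that the axons are there but the label is too faint. hM3Dq-mCherry is a membrane receptor fusion and can label distant axons less well than free mCherry. Stain spare sections with rabbit anti-RFP (about 1:1000, overnight at 4 °C, 0.3% Triton) and a far-red secondary, then use a confocal if possible. Even staining can miss axons carrying little receptor, and systemic CNO could still drive their spinal output by acting at the soma.

Check the injection site first. If few layer 5 somas are labeled, fix the depth, volume or virus. Otherwise, follow the tract through the medullary pyramids to the cervical cord, looking at the base of the contralateral dorsal column. Signal that fades with distance points to poor axonal delivery.

For the next cohort, wait six to eight weeks and co-inject a virus expressing free GFP to trace the axons.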